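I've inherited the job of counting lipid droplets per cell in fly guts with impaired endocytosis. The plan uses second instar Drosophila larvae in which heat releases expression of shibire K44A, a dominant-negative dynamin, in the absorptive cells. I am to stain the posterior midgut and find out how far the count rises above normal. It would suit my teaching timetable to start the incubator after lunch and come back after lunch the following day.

That convenient gap would cost me the effect. These second instar guts are filled with droplets over most of the posterior midgut 6 hours into K44A induction, and for reasons still unexplained they are almost empty at 24. I'd be counting the leftovers.

I'll find a free day, warm the larvae at eight and dissect at two. On the first run I'll also stain at zero and 24 hours, with driver-only larvae sharing every step. Provided only the K44A guts fill and drain, all my counts will come from six-hour samples.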